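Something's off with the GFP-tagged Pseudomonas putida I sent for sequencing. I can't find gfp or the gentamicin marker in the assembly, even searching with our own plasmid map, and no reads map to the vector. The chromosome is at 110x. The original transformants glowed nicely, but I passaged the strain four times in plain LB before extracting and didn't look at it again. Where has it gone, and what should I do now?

Most likely the plasmid was lost during the four passages without gentamicin, because cells that drop it tend to outgrow those that keep it. At 110x, even a single integrated copy should give plenty of reads, so having none map to the vector rules out a simple assembly problem, provided you mapped the raw reads.

Streak the earliest glycerol stock and the passaged culture, if you still have it, on LB with and without gentamicin. Use your original concentration, typically 10 to 30 µg/mL, and grow at 30 °C. Include the untagged parent, since Pseudomonas pigments can fluoresce. If the early stock grows and glows on gentamicin while the passaged culture gives few or no colonies, the marker has gone. Also compare your assembly with the parent's reference genome, as a mismatch would point to contamination or a sample swap. If the passaged culture is still uniformly green and resistant, ask the facility about a swap or, for long reads, whether size selection removed a small plasmid.

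To recover, pick a glowing colony, grow it with gentamicin, and freeze stocks straight away. Check fluorescence in the culture you extract from, and run a gfp PCR on the DNA before sending it. If nothing glows, retransform. Your existing chromosome data are still usable if the strain matches, so whole-plasmid sequencing may be all you need.

For experiments without antibiotic, switch to a mini-Tn7 GFP tag, which inserts stably downstream of glmS, though a single copy may be dimmer.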